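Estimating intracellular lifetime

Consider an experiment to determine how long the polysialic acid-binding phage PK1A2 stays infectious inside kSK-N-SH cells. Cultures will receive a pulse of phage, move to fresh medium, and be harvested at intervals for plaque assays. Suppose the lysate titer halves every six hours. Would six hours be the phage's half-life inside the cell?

The usual approach is to acid-wash each harvest and fit a decay curve, but cold acid leaves PK1A2 on these cells and disturbs their morphology. The curve would therefore follow two populations. Its decline could reflect release from the surface as well as inactivation inside, so six hours could not be assigned to internal phage.

Each harvest instead requires the entire receptor competition protocol, which removes all visible surface phage. Two medium washes precede three incubations of five minutes each in medium with 1 mg/mL polysialic acid (37 °C, 5% CO₂), and five PBS washes follow. The cells are briefly trypsinized, pelleted (400 × g, four minutes) and washed twice in PBS. Matched portions are then titered with and without lysis, using a buffer that spares infectivity. The unlysed titer should be a minor fraction of the lysed one, and their difference gives infectious internal phage.

Strip at the end of the pulse as well, so that attached phage does not keep entering. Fit the corrected counts against time and, for exponential decay with rate constant k, report the half-life as ln 2 ÷ k.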